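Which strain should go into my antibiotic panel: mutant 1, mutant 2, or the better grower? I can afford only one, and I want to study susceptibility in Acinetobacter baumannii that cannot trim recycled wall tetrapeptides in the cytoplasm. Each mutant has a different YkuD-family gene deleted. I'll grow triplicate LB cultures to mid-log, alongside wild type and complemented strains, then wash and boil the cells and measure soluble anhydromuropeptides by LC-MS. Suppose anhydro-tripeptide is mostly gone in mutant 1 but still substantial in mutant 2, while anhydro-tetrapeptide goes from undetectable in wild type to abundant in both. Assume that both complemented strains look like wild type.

Loss of a cytoplasmic L,D-carboxypeptidase should make recycled tetrapeptide accumulate, and both mutants show that. Mutant 1 also loses the expected product, which makes it look like the cleaner block. That reading assumes, however, that anhydro-tripeptide comes only from cytoplasmic trimming.

Polar effects and secondary mutations are unlikely explanations, because complementation restores both profiles. Matched medium and growth phase limit culture artefacts, and triplicates should readily resolve changes this large. The phenotypes can be attributed to the deleted genes, but that does not locate the enzymes.

The mutants may differ in the wall they recycle as well as in how they process it. YkuD-family proteins commonly work in the periplasm, where their transpeptidase and carboxypeptidase activities remove the fourth residue from wall stems. Turnover then releases ready-made anhydro-tripeptide. A cell completely lacking cytoplasmic trimming could therefore retain substantial tripeptide while accumulating tetrapeptide, just as mutant 2 does. Conversely, losing the periplasmic enzyme could remove most of the tripeptide supply and send more tetrapeptide into recycling, perhaps more than the cytoplasmic enzyme can handle. That could produce the profile of mutant 1.

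Boiling washed cells pools the soluble contents of periplasm and cytoplasm, and the mass of a fragment does not reveal where it was trimmed. The measurement thus cannot separate these explanations, and choosing mutant 1 risks spending the panel on a wall-remodelling defect. Growth is no better a guide, since the desired defect may itself slow growth.

The protein sequences offer a distinction that costs only minutes. Examine both for a signal peptide, lipoprotein signal or membrane anchor, and put into the panel the mutant whose missing protein has none, even if it is mutant 2 or the poorer grower. If both or neither appear cytoplasmic, hold the panel until soluble extracts have been tested on tetrapeptide substrate, and take the strain that has lost trimming activity.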